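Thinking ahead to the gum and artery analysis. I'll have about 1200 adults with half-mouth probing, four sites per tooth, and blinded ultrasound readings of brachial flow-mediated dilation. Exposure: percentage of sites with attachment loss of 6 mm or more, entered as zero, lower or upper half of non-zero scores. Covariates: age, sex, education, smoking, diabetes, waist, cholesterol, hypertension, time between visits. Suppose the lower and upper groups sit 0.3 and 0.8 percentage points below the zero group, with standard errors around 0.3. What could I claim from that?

One consideration is whether the scoring could manufacture a gradient. Attachment loss of 6 mm marks substantial disease, and separating the zeros before splitting the remainder is a sensible way to handle a skewed score. With cut points fixed in advance, grouping loses detail about the curve but does not create an association from nothing. Half-mouth probing will place some affected people in the zero group, which is more likely to weaken the contrast modestly than to exaggerate it.

Residual confounding matters more for interpretation. Attachment loss accumulates with age and smoking, both of which affect dilation, so crude adjustment could leave part of their effect behind. Flexible age terms and pack-years would reduce this, though they cannot establish causation.

The supportable claim is that adults with the most extensive severe attachment loss have adjusted dilation about 0.8 percentage points lower than those with none detected (95% interval roughly 0.2 to 1.4 lower, p about 0.01). The lower group's difference is inconclusive, spanning about 0.9 lower to 0.3 higher. The ordering is consistent with a graded inverse association and merits a prespecified trend test, but it establishes neither a threshold nor a difference between the two affected groups.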